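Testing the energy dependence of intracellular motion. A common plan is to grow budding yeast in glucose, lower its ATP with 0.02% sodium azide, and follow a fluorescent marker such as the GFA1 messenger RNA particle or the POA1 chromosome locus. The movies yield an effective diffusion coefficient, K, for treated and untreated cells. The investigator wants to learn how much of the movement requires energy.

The dose alone does not define this treatment. In glucose-grown budding yeast, both markers slow roughly twice as much with direct addition as with the same dose in fresh glucose medium after a sugar-free wash. Unequal acidification of the cell interior is one possible explanation. Because one dose gives two answers, the slowing cannot simply be read as the ATP-driven share of motion. Choose one procedure, put an azide-free control through the same handling, and report 1 − K(treated)/K(control) together with exactly how the azide was delivered.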